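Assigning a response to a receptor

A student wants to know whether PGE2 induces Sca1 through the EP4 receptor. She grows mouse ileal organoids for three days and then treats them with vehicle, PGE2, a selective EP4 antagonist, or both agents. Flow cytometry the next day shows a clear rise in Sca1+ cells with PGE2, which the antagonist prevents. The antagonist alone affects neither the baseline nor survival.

Culture age matters when one seeks enhancers of PGE2. An agent that maintains the YAP activity of the first three days may have nothing left to maintain in older organoids, although these still respond to PGE2. This student, however, is testing a blocker. She needs only a PGE2 response to inhibit, and she has one. The ordinary calculation therefore applies: fractional inhibition equals 1 − (both agents − antagonist)/(PGE2 − vehicle). Values near one across independent cultures support a requirement for EP4, and her schedule can stay as it is.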